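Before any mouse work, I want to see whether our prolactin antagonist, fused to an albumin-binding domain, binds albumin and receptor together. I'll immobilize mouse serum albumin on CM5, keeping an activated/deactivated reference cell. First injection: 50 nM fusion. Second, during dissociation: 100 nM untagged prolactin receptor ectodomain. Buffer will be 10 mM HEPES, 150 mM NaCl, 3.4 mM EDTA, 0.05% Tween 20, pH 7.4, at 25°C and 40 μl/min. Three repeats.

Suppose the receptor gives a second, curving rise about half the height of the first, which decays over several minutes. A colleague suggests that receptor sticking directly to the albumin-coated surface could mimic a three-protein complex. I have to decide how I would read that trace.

I'll start with the masses. The fusion should be roughly 30 kDa and the ectodomain roughly 25 kDa, so one receptor per fusion would add about 80% of the first response. Half the height implies about 60% occupancy if little fusion has left, which is reasonable because these domains usually hold albumin tightly.

Could direct sticking supply that much? My reference cell lacks albumin, so it wouldn't subtract it. But at 100 nM, a weak interaction with a KD around 100 µM would fill only 0.1% of sites. Even with tenfold more albumin than captured fusion, I would need a KD of a few micromolar or tighter, plus dissociation lasting minutes. That is unlikely between these proteins in physiological salt with Tween. A bulk refractive mismatch fits poorly too, since it would appear and vanish within seconds, without a curving rise or slow decay.

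I would read the trace as receptor binding to albumin-bound fusion, showing that both partners can bind at once. The decay probably reflects mainly receptor leaving, with some loss of fusion. One injection of 100 nM receptor over albumin alone would answer my colleague, and I expect it to be essentially flat.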